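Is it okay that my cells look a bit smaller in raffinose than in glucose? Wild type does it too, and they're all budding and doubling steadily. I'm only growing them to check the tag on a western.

Yes, that's normal. Yeast grow more slowly and divide at a smaller size on poorer carbon sources such as raffinose. Harvest in mid-log phase, at an OD600 of about 0.5 to 0.8, and run your western with equal loading and the untagged wild type alongside.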